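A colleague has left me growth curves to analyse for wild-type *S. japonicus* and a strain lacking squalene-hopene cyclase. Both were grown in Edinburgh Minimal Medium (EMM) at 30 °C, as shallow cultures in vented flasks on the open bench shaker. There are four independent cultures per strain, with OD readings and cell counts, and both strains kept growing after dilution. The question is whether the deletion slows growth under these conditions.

The cyclase makes me think of anoxia, where this yeast relies on hopanoids in place of sterols. Without oxygen, continued growth of the deletion strain would suggest a leak. I would also want to verify EMM locally after an anaerobic passage, since labs differ on whether it works. But these vented flasks were shaken on the bench. The cells had oxygen to make sterols, so the mutant's growth is unsurprising and EMM is an appropriate medium.

I'll do the standard analysis. For each culture, I'll subtract the blank, plot ln(OD) against time, and fit the exponential region. Dividing ln(2) by each slope gives four doubling times per strain. I'll then estimate the difference between the strain means with a confidence interval, using each culture as one replicate. Fitting the cell counts in the same way will show whether OD is tracking cell number in both strains.

My answer will describe the deletion's effect in aerobic EMM at 30 °C, and I can write it from the data already here.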